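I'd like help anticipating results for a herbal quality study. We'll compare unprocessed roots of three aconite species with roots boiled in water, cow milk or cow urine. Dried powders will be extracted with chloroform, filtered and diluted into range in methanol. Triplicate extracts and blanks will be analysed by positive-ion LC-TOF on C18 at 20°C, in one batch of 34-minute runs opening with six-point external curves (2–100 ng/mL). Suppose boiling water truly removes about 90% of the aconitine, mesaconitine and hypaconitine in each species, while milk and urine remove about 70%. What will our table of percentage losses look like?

Your calibration comes only at the start of a long batch. Twelve materials in triplicate, plus standards and blanks, make roughly 45 injections, or about a day. Over that time electrospray response can drift, and these diester alkaloids can slowly degrade in methanol, so late samples may read somewhat differently from early ones.

The effect on percentage loss is small, though, because the error applies only to the fraction remaining. Suppose a boiled sample reads 15% high or low relative to its unprocessed control, a fairly generous allowance. A true 90% loss would then appear as 88.5–91.5%, and a true 70% loss as about 65–75%. Erasing the gap between treatments would take a threefold relative error, far beyond ordinary drift or a day's degradation in neutral methanol. Incomplete chloroform extraction also cancels to the extent that raw and boiled roots share it, so the percentages will be more dependable than the absolute contents.

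Your table should therefore show losses near 90% for water and near 70% for both milk and urine, for aconitine, mesaconitine and hypaconitine in all three species. Expect scatter of a few points in the water column and somewhat more in the other two. Water will clearly come out as most effective, leaving about a third as much of each alkaloid as the other treatments, while small differences between milk and urine or among species should not be given any meaning.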